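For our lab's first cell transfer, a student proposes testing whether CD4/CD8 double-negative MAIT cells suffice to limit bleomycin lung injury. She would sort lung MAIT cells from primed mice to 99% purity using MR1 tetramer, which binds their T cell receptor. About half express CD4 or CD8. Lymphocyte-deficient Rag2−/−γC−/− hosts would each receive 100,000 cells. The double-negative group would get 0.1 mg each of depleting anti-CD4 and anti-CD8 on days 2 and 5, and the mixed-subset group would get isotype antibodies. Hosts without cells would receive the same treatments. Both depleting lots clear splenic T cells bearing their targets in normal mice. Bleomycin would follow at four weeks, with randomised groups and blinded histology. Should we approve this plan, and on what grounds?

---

The comparison needs the antibodies to leave one group with only double-negative cells, so I want to follow that through. Antibody effects on the host are covered by the groups without cells. Contaminating conventional T cells could expand in empty hosts, but 99% purity limits their starting number. Halving the effective cell dose could complicate a negative result, though it would not undermine protection as evidence of sufficiency.

Will the depletion actually work here? The lots clear splenic T cells in normal mice, but these antibodies rely largely on host effectors. Rag2−/−γC−/− mice lack NK cells, which sounds worrying, yet they retain the phagocytes that do much of this clearance. That alone would not make me reject it.

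The transferred cells are also different from the validation targets. They come from primed lung, have just had their receptors engaged by tetramer, and meet antibody only two and five days later. From general T cell biology, receptor stimulation can temporarily reduce surface CD4 and CD8, and cells lodged in tissues are often harder to deplete than splenic cells. Some positive cells could therefore escape the early doses. Antibody persists for a while and might catch them later, so escape is a risk, not a certainty. But any survivors have over three weeks to expand without competitors. Both groups could then contain mixed subsets at challenge, and equal protection would be wrongly credited to double-negative cells. Residual antibody masking the coreceptors could even make survivors look negative.

There is little reason to accept that uncertainty when the cells are already going through a sorter. Adding CD4 and CD8 stains defines the population directly and allows equal doses.

I would approve a revised version, and am fairly confident the change is worthwhile. Sort double-negative and mixed MAIT cells, transfer equal numbers alongside hosts without cells, and drop the depleting antibodies. Because sorted cells might regain coreceptors, phenotype lung cells in a few spare recipients at four weeks, and give bleomycin once the double-negative graft proves present and still double-negative.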